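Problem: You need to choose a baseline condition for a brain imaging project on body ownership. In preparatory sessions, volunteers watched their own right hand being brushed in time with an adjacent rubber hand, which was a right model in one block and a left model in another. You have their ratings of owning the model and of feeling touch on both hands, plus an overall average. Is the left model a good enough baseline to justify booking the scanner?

Solution: Decide from the ownership ratings alone. When the real hand is visible, people can feel touch on both hands about as strongly with either model, even though the left one feels less like their own. Averaging in those touch ratings can roughly halve the difference in rating points and lead you to discard a useful baseline.

For each volunteer, subtract ownership with the left model from ownership with the right model. Use a side-neutral statement if you have one, since "two right hands" can be rejected on wording alone. Run a paired t-test and inspect the confidence interval. A clear drop supports the baseline. A wide interval calls for more volunteers, with about 25 needed for a moderate effect.

Examine touch separately. High ratings with the left model neither show ownership nor disqualify the baseline. They do mean that your imaging contrast may reveal little about duplicated touch. Evidence that touch is fully preserved is thin, so run an equivalence test against a preset margin before calling the conditions matched on it.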